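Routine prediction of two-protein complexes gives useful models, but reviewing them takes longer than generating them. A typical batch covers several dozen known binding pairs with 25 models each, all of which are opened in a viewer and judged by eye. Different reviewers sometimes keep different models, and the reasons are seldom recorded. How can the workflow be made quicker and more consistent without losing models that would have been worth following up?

Score and cluster the models automatically, then inspect only one representative of each plausible pose. That should reduce 25 models to about three per pair.

1. Tabulate ipTM where available, interface pLDDT, interchain predicted aligned error, contact count and clashes. pDockQ is a useful addition and needs only the coordinates and pLDDT. For transient heterodimers from monomer-trained AlphaFold2, add Rosetta interface energy after constrained relaxation, which can rescue roughly correct poses with middling confidence. It doesn't always beat confidence scores, so check it on pairs with solved structures.
2. Cluster each pair's models by shared interface contacts, starting at about 60% overlap, and record cluster sizes.
3. Sort pairs into three groups. As starting points, ipTM above 0.8 with one dominant pose needs a quick check, 0.5 to 0.8 gets full review, and lower scores go for rerunning with trimmed domains or more seeds.
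4. Protect the unusual cases. Always retain each pair's best model, plus any with a confident local interface or experimental support, since short motifs and disordered partners can score poorly overall.
5. Generate aligned PyMOL or ChimeraX sessions by script, and require a keep, reject or unsure decision with a reason from a short fixed list.

Before switching, run this on two previously reviewed batches and adjust the cutoffs until it recovers about 95% of the poses people followed up. Afterwards, archive everything, spot-check 5% of rejects, and have two reviewers independently judge a few of the same pairs per batch to catch drift.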